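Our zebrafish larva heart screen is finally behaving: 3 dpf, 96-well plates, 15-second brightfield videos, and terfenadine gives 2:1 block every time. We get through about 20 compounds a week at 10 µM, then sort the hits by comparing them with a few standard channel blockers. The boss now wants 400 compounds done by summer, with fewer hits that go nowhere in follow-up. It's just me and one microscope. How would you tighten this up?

I'd put the effort into automated scoring and earlier triage.

1. Image four larvae per compound at 10 µM, with DMSO and terfenadine on every plate. Twenty compounds fill a plate, so two plates weekly finishes in ten weeks, plus retests.
2. Stagger dosing to match imaging order, and hold 28 °C, since rate follows temperature.
3. Script atrial and ventricular rates from pixel intensity, using agarose moulds if orientation slows you down.
4. Fix hit criteria beforehand, such as AV block or a rate three control SDs away in three of four larvae. Flag oedema and necrosis separately as toxicity.
5. Retest hits on another clutch at 1, 3, 10 and 30 µM, then confirm with fresh powder.

Save the blocker comparisons for reproducible, dose-dependent hits, prioritising those that wash out. Check that your standards block the zebrafish channels, or a match may suggest the wrong target. The IKs blocker JNJ303 barely does, so its effect on adult ventricle is probably off-target.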